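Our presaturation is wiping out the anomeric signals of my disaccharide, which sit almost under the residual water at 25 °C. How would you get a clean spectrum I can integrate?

Move the water by changing the temperature, and turn presaturation off. HDO shifts upfield about 0.01 ppm per degree, from 4.77 ppm at 25 °C to about 4.5 at 50 °C, while the anomeric signals barely move. If that puts it on a beta anomeric doublet, cool to about 10 °C instead.

Shrink the peak too by freeze-drying twice from D2O and redissolving in a fresh ampoule of 99.96% D2O. Let a reducing sugar equilibrate overnight, then reshim at your chosen temperature and allow five T1 values between scans, typically 10 seconds.

If overlap persists, try dry DMSO-d6 with a drop of D2O to exchange the hydroxyls, although the anomer ratio may change. Avoid WATERGATE, which also attenuates nearby signals.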